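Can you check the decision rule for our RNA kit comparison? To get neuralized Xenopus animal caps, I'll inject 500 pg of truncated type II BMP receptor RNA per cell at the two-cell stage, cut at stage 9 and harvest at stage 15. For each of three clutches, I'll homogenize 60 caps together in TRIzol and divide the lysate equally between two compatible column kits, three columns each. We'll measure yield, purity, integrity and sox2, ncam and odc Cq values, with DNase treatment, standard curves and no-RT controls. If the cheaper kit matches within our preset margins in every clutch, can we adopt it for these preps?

The comparison depends on both kits receiving the same material, and homogenizing 60 caps before dividing the lysate ensures that. Injections will vary, some caps will be cut larger than others, and clutches may neuralize to different degrees, but all of this happens before the split and cannot favor either kit. Blocking BMP signaling with a truncated receptor should induce sox2 and ncam by stage 15. Even partial induction would serve, since you need measurable transcripts and are making no claim about the strength of neuralization. Uninjected caps would therefore add nothing to this decision.

Input could matter if it were too low to measure or high enough to saturate the columns. Each column receives the equivalent of ten caps, which should give RNA on the order of a microgram or a few, enough for your assays and comfortably below ordinary binding capacities. Yolk, pigment and residual phenol might be handled differently by the two kits, but that is a real performance difference, and your purity and qPCR measurements are there to reveal it. The standard curves establish whether the Cq values lie in a quantitative range, while DNase treatment and no-RT controls address genomic DNA posing as good recovery.

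The remaining question is whether the rule could pass a meaningfully worse kit. Three columns per kit show technical scatter, and three clutches show whether agreement holds across independent material. Because the margins are preset and must be met in every clutch, you are not mistaking a nonsignificant difference for equivalence or letting a good clutch hide a poor one. Three clutches cannot exclude rare column failures, but they are proportionate evidence for a reversible purchasing decision confined to the preparation you tested.

Run the comparison as written, and if the cheaper kit meets your margins in all three clutches, adopt it for these preps.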